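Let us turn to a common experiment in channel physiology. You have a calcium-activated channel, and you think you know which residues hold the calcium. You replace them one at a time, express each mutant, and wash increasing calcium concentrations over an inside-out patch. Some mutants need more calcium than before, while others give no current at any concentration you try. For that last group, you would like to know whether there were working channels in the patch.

A current appears only when channels are present and your stimulus opens them. Damage the binding site, and a patch full of channels can look empty. In mouse TMEM16A, reversing one charge can move the calcium EC50 from about one micromolar to several millimolar, or beyond reach. Adding more calcium is therefore an unreliable control. Strontium, another hard ion that favors oxygen, suffers the same fate.

What you want is the activator that your mutations disturb least, and wildtype potency will not identify it. Cadmium is about a thousand times weaker than calcium on normal TMEM16A. Yet it generally keeps working at millimolar concentrations in mutants, including some that ignore ten millimolar calcium or strontium. You do not have to introduce a cysteine. Perhaps cadmium needs fewer ligands, or perhaps it binds elsewhere. That remains unsettled.

At the bench, begin with 10 mM cadmium chloride in 140 mM sodium chloride and 10 mM HEPES, pH 7.2. Handle it as a toxic metal, and keep chelators out.

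Next, try 10 µM through 10 mM on wildtype and your most damaged mutants at +60 mV. Expect very little at 100 µM. Fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient. If the curve never levels off, report the EC50 as a lower bound.

Then, in every recording, give calcium first and cadmium last. Verify washout, and verify that untransfected patches do not respond.

A response to cadmium alone tells you that channels arrived and can open, but respond poorly to calcium. It establishes neither maximal current nor an intact site. Failure of both ions is inconclusive, particularly after rundown.

Finally, this rests on single mutants of one channel. With combined mutations or another protein, screen chemically varied ions first, because cadmium can also be a blocker.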